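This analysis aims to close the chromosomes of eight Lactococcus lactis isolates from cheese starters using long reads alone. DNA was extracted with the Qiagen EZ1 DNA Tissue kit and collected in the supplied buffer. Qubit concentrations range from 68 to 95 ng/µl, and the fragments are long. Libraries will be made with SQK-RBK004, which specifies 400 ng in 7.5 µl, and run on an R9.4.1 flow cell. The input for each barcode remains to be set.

These extracts are in EZ1 buffer, which reportedly inhibits rapid library preparation above 2 µl per reaction, possibly through sodium azide. Reaching 400 ng would carry in about 4 to 6 µl. We will therefore combine 2 µl of each extract with 5.5 µl of nuclease-free water, accepting 136 to 190 ng. Roughly 125 ng can still close a bacterial chromosome, so no cleanup is planned. Because the limit is unconfirmed, poor yields will prompt us to compare several eluate volumes and a bead-cleaned control under separate barcodes.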